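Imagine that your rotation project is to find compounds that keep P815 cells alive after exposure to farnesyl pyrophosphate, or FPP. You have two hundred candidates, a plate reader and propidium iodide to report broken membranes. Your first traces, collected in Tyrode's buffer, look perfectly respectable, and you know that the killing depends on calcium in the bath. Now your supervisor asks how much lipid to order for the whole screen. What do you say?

If you stay with Tyrode's, budget for 30 to 60 micrograms per milliliter. But FPP can precipitate with the very calcium it needs. So let the lipid meet the cells first. Give it ten minutes in calcium-free saline, during which the signal should stay flat. Then add calcium chloride to two millimolar and start reading. Now expect death to become detectable at around ten micrograms per milliliter. We aren't certain that order explains the whole gain, because the solutions differ in other ways, so check both orders in one solution before you buy.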